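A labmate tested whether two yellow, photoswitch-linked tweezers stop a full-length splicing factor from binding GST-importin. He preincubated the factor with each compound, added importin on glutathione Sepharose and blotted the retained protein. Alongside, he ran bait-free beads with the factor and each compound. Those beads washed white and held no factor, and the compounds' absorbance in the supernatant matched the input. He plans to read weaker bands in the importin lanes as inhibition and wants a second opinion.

His reading is sound, and he should finish the pull-down analysis. This assay misleads when tweezers adsorb to the resin, where they can be lost from solution or hold prey independently of the bait. Persistent yellow beads or compound-dependent prey in the bait-free lanes would call for a solution measurement. Here both compounds stayed in the supernatant, and neither brought the factor onto empty beads, so that concern does not apply.

He should quantify the bands within the blot's linear range, subtract background and divide each prey signal by the importin recovered in that lane. Each ratio should then be expressed as a fraction of the solvent control. Compound concentration, illumination, incubation time and washing need to match across samples. Independent repeats will show whether any difference between the two compounds exceeds ordinary variation.

Because he added the compounds before importin, a reproducible loss of signal supports the claim that they prevent binding. It does not establish that they separate existing complexes or act in cells.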